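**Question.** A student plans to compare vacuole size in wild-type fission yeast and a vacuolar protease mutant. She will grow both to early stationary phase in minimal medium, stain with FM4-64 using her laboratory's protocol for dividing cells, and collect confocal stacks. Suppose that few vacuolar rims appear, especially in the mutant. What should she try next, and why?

**Model answer.** Her protocol carries a waiting time from one physiological state into another. If the second state is slower, an unfinished response will be recorded as an absent one. Morpholinos, which alter RNA splicing, illustrate this: they peak within days in flat cultures but can gain effect for weeks in mature retinal organoids, so early testing undervalues them.

Here the response is dye delivery through endosomes. She might report a transport block, or abnormally small vacuoles, where there is only a delay.

Budding yeast gives grounds for suspicion. Its chase lengthens from 30 minutes in log phase to around three hours in early stationary phase, and even that often falls short for pep4Δ and atg15Δ. The reason is unknown, so fission yeast needs its own measurements.

She should compare her usual chase with three, four and five hours in spent medium, scoring rims against surface and punctate signal. If delay is responsible, rims should become more frequent. She should then choose the shortest reliable chase for each strain, and stagger staining so that both are imaged at the same culture age.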